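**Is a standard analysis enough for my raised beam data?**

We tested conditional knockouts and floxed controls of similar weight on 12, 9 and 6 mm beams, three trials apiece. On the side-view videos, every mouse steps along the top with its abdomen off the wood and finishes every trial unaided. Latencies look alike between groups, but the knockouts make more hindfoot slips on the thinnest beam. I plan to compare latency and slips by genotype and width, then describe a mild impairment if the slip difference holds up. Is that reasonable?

**Best answer**

Yes, go ahead. These two measures become hard to read when some animals hug the beam or drag themselves across. Such a mouse can post a normal latency despite being unable to walk that width, and it may have fewer chances to lose its footing. In those datasets, the proportion of trials walked becomes a main outcome.

Your videos settle that concern, since everyone stepped along the top and finished without help. Walking success would be complete in both groups, so formally scoring it would add little. Your slip counts already compare like with like.

Use the mouse as the experimental unit, treat width as a repeated measure, and analyze slips as counts. If you test each width separately, a threshold of 0.05/3 allows for the three comparisons. Extra slips at an unchanged pace would support the mild impairment you describe.

An effect confined to the thinnest beam is plausible. Findings differ among labs, though, so show all three widths and check the individual animals to see how consistent the pattern is in your colony.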